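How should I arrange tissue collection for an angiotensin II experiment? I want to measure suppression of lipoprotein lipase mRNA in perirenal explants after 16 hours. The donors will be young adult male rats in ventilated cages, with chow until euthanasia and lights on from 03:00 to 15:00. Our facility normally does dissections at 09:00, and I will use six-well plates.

A morning harvest invites a question about what the tissue brings into culture, since a donor's physiological state can persist in the dish. To hide your effect, that state would have to be an unresponsive one. This happens with fat taken at lights-on or mid-dark, even from fed rats, probably because the relay protein phospholipase C β4 is low.

Your 09:00, however, falls six hours after lights-on, which is the recommended time for this depot in fed males. Use the normal facility slot. Dissect promptly, divide each rat's fat between vehicle and 1 µM angiotensin II, and compare the paired samples after your 16 hours.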